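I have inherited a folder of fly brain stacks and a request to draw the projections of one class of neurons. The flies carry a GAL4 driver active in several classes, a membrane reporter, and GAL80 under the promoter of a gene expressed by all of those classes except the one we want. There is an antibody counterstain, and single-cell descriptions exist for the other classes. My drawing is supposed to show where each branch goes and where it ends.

Ordinarily one would cross off every class that expresses the gene and draw whatever glows, but that treats predicted repression as an observation. GAL80 can work in one group and fail throughout another, probably because the balance of GAL80 and GAL4 differs among cells. I could end up giving my target its neighbors' branches. I know of no general failure rate, so these brains will have to tell me.

First, and most important, my annotation sheet gets a row for every class in the parent driver. A row goes only when counterstained brains show that class without reporter.

Second, I will inventory labeled somata brain by brain, using position and the counterstain. Absence of the gene's product is a poor identity test by itself, since a target cell may express a little.

Third, I will trace the unwanted cells from their known anatomy before touching the target. A characteristic fiber can be invisible in a labeled cell, so failing to find one will not overrule a labeled soma.

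Fourth, I will pencil in the remaining branches as the target's. This works only where the other arbors are known and distinguishable. If two labeled classes share a tract and I cannot separate them, that stretch stays gray and unassigned.

Fifth, I need independent, narrower drivers to confirm the drawing. Endpoints deserve the closest look, because mixed labeling can make a fiber seem to enter a region that it only approaches. A specific split-GAL4 may be faint, so I should have a bright cytosolic reporter such as 20xUAS-6xGFP ready. Those lines get their own inventory, as they may miss target cells or include others.

If anyone follows up with trans-Tango, I will trust most the partners that recur across drivers. And wherever the target proves to be labeled alone, I can simply trace it.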